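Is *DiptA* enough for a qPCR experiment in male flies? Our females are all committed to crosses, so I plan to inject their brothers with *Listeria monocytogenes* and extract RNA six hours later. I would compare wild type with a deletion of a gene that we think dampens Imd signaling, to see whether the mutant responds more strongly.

Add *Attacin D* (*AttD*) to your plate. In females six hours after a strong *Listeria* infection, it exposes loss of the Imd inhibitors Pirk or Pickle, which Diptericins miss. Its advantage isn't established for males or other regulators, but one more primer pair is cheap. Labs differ in their results, so inject *pirk* mutant males too, and see which transcripts exceed infected wild type. If only *AttD* does, judge your deletion by that. If *DiptA* does too, keep both. If neither does, try another time, dose or transcript before calling your deletion normal.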